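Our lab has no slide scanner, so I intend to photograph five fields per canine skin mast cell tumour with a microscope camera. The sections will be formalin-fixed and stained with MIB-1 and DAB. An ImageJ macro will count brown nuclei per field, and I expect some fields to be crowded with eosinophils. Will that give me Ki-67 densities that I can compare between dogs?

Your macro will also count stained granulocytes, which are typically pale, and labelled reactive stromal cells. That can inflate density, even with a fixed field size.

Identify about 100 of its positives by morphology on a few inflamed slides. If nearly all are tumour cells, keep the count. If pale non-tumour cells are common, try adding strongly stained nuclei per mm². If they are often dark or unidentifiable, try KIT and Ki-67 double labelling. Unless you count only mast cells, flag tumours as unreliable when inflammatory cells exceed 10% of tumour cells or reactive stroma is abundant.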